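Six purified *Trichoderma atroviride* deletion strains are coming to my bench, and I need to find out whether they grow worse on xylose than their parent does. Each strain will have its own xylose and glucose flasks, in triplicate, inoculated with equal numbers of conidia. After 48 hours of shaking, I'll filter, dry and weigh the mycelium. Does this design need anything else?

This species in liquid makes me pause, because its pooled barcode scores against the starting population replicate much worse from mycelium than from plate-grown conidia. But that concerns the relative abundance of mutants sharing a culture. Each of my flasks holds one strain, and I'm weighing its growth directly, so I have no reason to add a plate comparison. I'll keep the flasks and compare each mutant's xylose dry weight with the parent's, using glucose to recognize general growth defects.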